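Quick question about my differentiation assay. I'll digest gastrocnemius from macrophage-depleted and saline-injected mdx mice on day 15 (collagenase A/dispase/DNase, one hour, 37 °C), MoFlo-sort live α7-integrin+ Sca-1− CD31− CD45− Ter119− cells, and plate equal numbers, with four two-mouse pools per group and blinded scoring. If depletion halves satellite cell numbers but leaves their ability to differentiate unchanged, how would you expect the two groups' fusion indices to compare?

Let's follow the numbers from muscle to well. Halving the satellite cell population should roughly halve our sorted yield, but plating equal numbers removes that difference. Fusion index is then the fraction of nuclei inside myotubes, which depends on how the plated cells behave.

Could we run out of cells and have to plate the depleted group more sparsely? A two-mouse pool should give us, very roughly, tens of thousands of satellite cells or more. A 1 cm² well needs a few thousand to perhaps twenty thousand, depending on whether we expand them first. Half the usual yield should therefore suffice, provided we choose the well size around the smallest pool.

Could contaminants matter more when the target population shrinks? If we start at 97% purity and halve the satellite cells while contaminant numbers stay fixed, we end up near 94%. That would move a fusion index of 60% to about 58%. Fibro-adipogenic progenitors might be more abundant after depletion, but selecting α7-integrin-positive, Sca-1-negative cells excludes them on two markers. They would need substantial carryover or overgrowth to create a convincing difference, and a post-sort purity check would show the carryover.

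We should expect about the same fusion index in both groups, within the scatter among the four pools. The halving will appear in the number of satellite cells recovered per muscle. A clearly lower fusion index at comparable density and purity would suggest that depletion had also changed the cells themselves.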